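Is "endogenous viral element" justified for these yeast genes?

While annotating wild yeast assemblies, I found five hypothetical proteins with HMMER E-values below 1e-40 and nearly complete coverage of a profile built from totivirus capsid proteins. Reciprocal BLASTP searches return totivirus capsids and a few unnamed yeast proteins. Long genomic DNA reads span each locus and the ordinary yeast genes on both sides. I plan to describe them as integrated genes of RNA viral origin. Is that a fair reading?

Yes, your evidence supports that description.

There is a similar kind of search in which an excellent E-value is not enough. The Pfam viral polymerase profiles PF05919 and PF00680 have had reverse transcriptase relatives in their source alignments, so they can pick up maturases and other cellular proteins. Those hits have to be scored against separate polymerase and reverse transcriptase profiles before anyone calls them viral.

You searched with a capsid profile, however. Totivirus capsids are not homologous to reverse transcriptases, so that confusion does not arise, and building rival profiles would add nothing. The normal reasoning applies. Long, strong matches and reciprocal searches support homology to the viral gene, while DNA reads joining the loci to yeast genes support integration. The unnamed yeast matches do not count against you, since they may be similar insertions that nobody has annotated.

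Write up the profile's source, the scores, the coverage and the junction evidence. Add a capsid tree to show the closest relatives, and note whether each reading frame is intact.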